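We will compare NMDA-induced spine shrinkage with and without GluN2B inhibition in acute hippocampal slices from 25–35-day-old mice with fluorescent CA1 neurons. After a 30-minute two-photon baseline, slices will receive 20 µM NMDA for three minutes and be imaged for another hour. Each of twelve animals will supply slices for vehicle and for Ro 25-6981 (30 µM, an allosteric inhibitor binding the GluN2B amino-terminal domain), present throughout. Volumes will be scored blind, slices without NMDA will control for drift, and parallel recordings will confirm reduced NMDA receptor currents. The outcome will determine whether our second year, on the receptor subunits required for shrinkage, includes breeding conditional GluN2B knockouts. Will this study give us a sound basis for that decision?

Bleaching, focal drift or declining slice health could all resemble shrinkage over ninety minutes, but the slices without NMDA share those problems, and scoring is blind. Variation between mice also seems manageable, because each of the twelve supplies both conditions, allowing a paired comparison that should detect a large loss of shrinkage.

The concentration gives me more pause. Ro 25-6981 inhibits GluN2B receptors well below one micromolar, and at 30 µM it can begin to inhibit GluN2A receptors too. Underdosing is therefore unlikely, but prevention of shrinkage would be only suggestive of a GluN2B requirement. A knockout would subsequently test that, so this alone would not derail the decision.

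What if shrinkage persists? The drug binds the amino-terminal domain and reduces channel opening, while leaving glutamate able to bind and the cytoplasmic tail in place with its signalling partners. NMDA receptors can drive spine shrinkage through agonist-induced conformational signalling without ion flow. NMDA could therefore still bind a drug-occupied GluN2B receptor and shrink the spine, even while the recordings show convincingly reduced currents. Those recordings verify inhibition of a function that shrinkage may not need. A knockout removes the binding site and tail along with the channel contribution, so it could abolish shrinkage that the drug leaves intact. Persistent shrinkage would thus fit both a dispensable GluN2B and an essential GluN2B that signals without conducting, and these call for opposite breeding decisions.

As designed, the study is not a sound basis for that choice. I think there is a substantial risk of unchanged shrinkage, and I am confident that such a result could not exclude a requirement for the subunit. I would base the breeding decision on a small experiment that removes the protein, using sparse viral knockdown or CRISPR disruption of GluN2B in CA1, with the loss verified, followed by the same NMDA treatment and imaging.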